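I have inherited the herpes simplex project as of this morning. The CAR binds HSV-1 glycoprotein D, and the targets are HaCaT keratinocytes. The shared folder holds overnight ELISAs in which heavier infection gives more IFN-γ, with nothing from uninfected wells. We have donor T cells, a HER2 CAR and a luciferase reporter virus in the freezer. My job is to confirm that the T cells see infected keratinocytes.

Where is glycoprotein D in those wells? It is on the viral envelope as well as the keratinocytes, and heavier infection releases more particles. If they cross-link the CAR, I could get these ELISAs without a T cell recognising any target. Washing would not help with virus made overnight.

So my deciding experiment leaves the keratinocytes out. I will plate 50,000 T cells with purified virions at zero and 0.5–8 infectious units per cell, then harvest at 24 hours. I need our CAR, the HER2 CAR and non-transduced cells, with anti-CD3/CD28 to prove each can respond. Virus-induced cytokine from ours alone would mean it sees particles.

I also want qPCR on supernatant from every infection dose. If virion-only wells rival cocultures at equal genome counts, particles could account for the folder's results. I cannot subtract them as background, because the two stimuli need not be additive.

Then I need evidence about the keratinocytes themselves. I will time the coculture by staining unpermeabilised cells, since permeabilising counts protein the CAR cannot reach. Using the reporter virus, I will divide supernatant luciferase after six hours with T cells by that from infected wells without them. A ratio above the non-transduced one indicates recent lysis. Virus-free cells expressing glycoprotein D will separately test whether membrane-bound antigen triggers the CAR.

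Two smaller checks remain. Lower viral load could reflect cytokines instead of killing, so I will move cell-free coculture medium onto other infected cells, with and without cytokine-neutralising antibodies. Infection might also dampen T cells, so I will run the HER2 CAR on HER2-transduced keratinocytes across doses and look for a decline. That particles can hide such suppression is only a hypothesis.

I will confirm recognition if surface staining and specific lysis agree. Unless the virion wells are negative, the ELISAs get described as responses to cell-associated antigen, virion-associated antigen or both.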